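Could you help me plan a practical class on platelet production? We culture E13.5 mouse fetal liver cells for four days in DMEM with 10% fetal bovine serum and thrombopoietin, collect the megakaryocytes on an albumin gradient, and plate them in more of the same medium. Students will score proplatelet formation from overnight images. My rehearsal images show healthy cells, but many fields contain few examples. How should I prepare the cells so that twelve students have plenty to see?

Change the medium you plate into. Grow the cells with serum, but leave it out from the moment they come off the gradient. Megakaryocytes need repeated endomitotic cycles to mature, yet they extend proplatelets almost exclusively in G1. Fresh growth medium encourages further cycling, whereas serum withdrawal seems to hold them in G1, so more form proplatelets within a day.

1. Keep your four-day culture in DMEM with 10% serum and 50 ng/mL thrombopoietin. Earlier starvation could restrict polyploidization.
2. Run the gradient and gently wash the enriched cells without serum.
3. Resuspend them straight away in warm, serum-free DMEM. The value of thrombopoietin at this point is uncertain, so treat all compared wells alike.
4. Photograph the wells every hour for 24 hours.
5. Have students divide the number of proplatelet-bearing megakaryocytes by the total number of megakaryocytes and multiply by 100.

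The same switch applies if a later class uses marrow. Add 100 U/mL hirudin during growth, since marrow cells usually need it in serum. They respond to starvation even without it.

Rehearse before committing the class, because the supporting work comes from one laboratory and others have had mixed results. Divide at least three independent preparations between your present medium and serum-free DMEM. Record viability and absolute counts, as the death of round cells would raise the percentage without giving students any more examples. Stain a well to confirm that the extensions are beaded and rich in tubulin.

Spare wells can show whether the cells are responding. Look for brighter cyclin D1 at three hours and more cells with clustered, pericentrin-positive centrosomes at four. Ki67 need not fall.

Finally, give the class a serum-containing well for any drawings or measurements of shape, because starved cells make smaller and more numerous tips.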